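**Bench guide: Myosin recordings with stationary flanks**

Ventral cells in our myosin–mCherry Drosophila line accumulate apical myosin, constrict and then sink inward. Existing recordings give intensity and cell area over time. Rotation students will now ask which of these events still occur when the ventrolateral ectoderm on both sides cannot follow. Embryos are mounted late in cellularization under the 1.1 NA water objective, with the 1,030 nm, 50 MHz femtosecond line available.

1. **Select 40 ms exposures and about 200 mW at the filled back aperture.** This dose is meant to cauterize cells onto the vitelline membrane.
2. **Above all, aim at the cell–membrane interface.** Bonds made there endure through invagination. Aiming at cytoplasmic signal 2–5 μm lower yields bonds that resist initially and then break, letting the flanks move again.
3. **Make an anterior–posterior row on each side, refocusing continually.** Curvature otherwise carries the interface out of focus.
4. **Record past the time when controls finish invaginating.** Flanks hardly move during early furrowing, so poor bonds are hidden then.
5. **Read a kymograph across each row.** The depth rule is unquantified experience, and tissue can tear, so every embryo needs checking. Renewed ventral motion means release.
6. **Stop measuring at the first release, and correct depth on the next embryo.** A single loose flank can allow delayed sinking, falsely suggesting that flank movement is unneeded. With both held, expect constriction without internalization.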